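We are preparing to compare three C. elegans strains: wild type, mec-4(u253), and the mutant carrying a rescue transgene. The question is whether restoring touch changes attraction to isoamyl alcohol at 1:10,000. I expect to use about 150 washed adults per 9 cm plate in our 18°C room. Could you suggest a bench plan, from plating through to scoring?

Build the plan around a 15-minute pause before any odor is added. Your mutant forms clumps after washing and takes about that long to come apart, so the customary immediate start catches it still aggregated. It may lose score as the gradient fades, or may only be late. Give the wild type and rescue line the pause as well, however quickly they scatter, so that all three share a schedule.

Set the worms in the middle of plain, unseeded plates and remove the spare buffer. At minute 15, look for remaining clumps, and lengthen everyone's wait if you find them. Otherwise, pipette 1 µL of diluted odorant and 1 µL of ethanol onto opposite sides. At minute 20, give each spot 1 µL of 1 M sodium azide.

Three hours later, tally immobilized worms in a single stereomicroscope field over each spot. Divide odor minus control by their sum. Log the share trapped to flag thin counts, and check side bias with solvent-only plates.

The pause isn't a demonstrated improvement over starting at once, but it is workable, and I would use it for all three lines.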